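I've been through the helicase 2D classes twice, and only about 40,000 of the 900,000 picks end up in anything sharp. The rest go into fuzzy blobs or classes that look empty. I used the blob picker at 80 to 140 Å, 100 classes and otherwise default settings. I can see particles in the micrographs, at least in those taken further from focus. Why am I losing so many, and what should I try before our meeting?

Most likely, most picks are noise, since the blob picker overpicks faint images. Inspect picks on both near-focus and far-from-focus micrographs, tighten the correlation and power thresholds, and discard micrographs with thick ice or CTF fits worse than about 6 Å.

If the picks sit on real particles, classification is probably struggling. Assuming cryoSPARC, try 200 classes, 40 online-EM iterations and a batch size of 400 per class, with a box about twice the particle diameter, binned for speed. Reclassify the fuzzy classes separately to rescue rare views.

Before the meeting, prioritise repicking a few hundred micrographs using your sharp classes as templates, or Topaz trained on those particles, and run an ab initio on the 40,000. If well-centred particles remain fuzzy, suspect flexibility or damage, and consider a nucleotide analogue or substrate next time.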